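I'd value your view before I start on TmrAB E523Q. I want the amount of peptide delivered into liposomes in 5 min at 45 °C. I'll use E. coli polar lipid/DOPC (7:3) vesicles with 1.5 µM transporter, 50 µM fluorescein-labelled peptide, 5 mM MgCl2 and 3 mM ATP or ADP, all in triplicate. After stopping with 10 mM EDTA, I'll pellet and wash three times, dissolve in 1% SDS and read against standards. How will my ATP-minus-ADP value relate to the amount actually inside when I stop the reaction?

E523Q hydrolyses ATP very slowly, so in five minutes you should get roughly one delivery per active, correctly oriented transporter. That is at most about 1.5 µM from the 50 µM offered, small enough to make me think about peptide stuck to the outside. Could sticking survive the subtraction? It would have to be greater with ATP than with ADP and also withstand three washes. Both samples have the same lipid, protein, heating and magnesium, with similar nucleotides, so adsorption and trapping in aggregates should be nearly equal. ATP also switches TmrAB to its outward-facing state, which binds peptide poorly, and reversibly bound peptide should wash off in either case. I see no plausible source of a sizeable ATP-specific surface signal.

Meanwhile, the charged peptide in the lumen should stay there until SDS releases it. Your ATP-minus-ADP value should therefore be a good measure of the amount delivered inside at the stop, perhaps slightly low from vesicles lost in pelleting. I'd go ahead as planned.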